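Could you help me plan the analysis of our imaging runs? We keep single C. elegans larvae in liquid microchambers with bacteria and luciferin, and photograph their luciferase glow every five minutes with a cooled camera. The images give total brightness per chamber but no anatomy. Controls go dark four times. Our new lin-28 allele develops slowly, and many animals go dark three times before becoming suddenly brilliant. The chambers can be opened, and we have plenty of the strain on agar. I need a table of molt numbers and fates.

A molt does not always register as darkness. The usual dip reflects a pause in luciferin intake, but a molt in which the pharyngeal cuticle stays stuck can show a steep rise instead. A camera faces the same ambiguity as a plate reader, so "three molts, then burst" could be wrong about both number and fate.

1. Classify each chamber's curve as normal dips, a clean end to molting, a rise replacing a dip, a rise after a finished dip, or an incomplete dip. Replacement suggests failed shedding, whereas a rise after the final molt suggests bursting. Flag incomplete dips as possibly aberrant molts.

2. Number events in sequence for each animal. Your slow mutant's third molt might overlap the controls' fourth.

3. Most importantly, end a run after the brightening, open the chambers, and collect those very animals, labeled by position. Take some mutants with normal curves too. Your agar stocks could look perfectly healthy even if shedding fails in liquid.

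4. View each head by DIC for old cuticle anchored through the mouth plug and, in bad cases, a pharynx partly dragged out. Then check for tissue expelled through the vulva. Note any late-stage embryos, which argue against immediate death. Starvation can cause their retention, so they do not prove a vulval fault.

5. Give completed and attempted molts their own columns. Three dark periods and a confirmed shedding failure make a four-molt program whose last molt was defective.

6. For animals that truly burst, list the count as a minimum. To look for later molts, block vulva formation with cdk-1 RNAi and run an empty-vector control alongside.

The anatomical evidence for this reading is limited to endpoint observations of lin-28; lin-46 double mutants, and the brightness itself is unexplained. Let your own microscopy decide for this allele, and describe the chamber conditions with the table.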